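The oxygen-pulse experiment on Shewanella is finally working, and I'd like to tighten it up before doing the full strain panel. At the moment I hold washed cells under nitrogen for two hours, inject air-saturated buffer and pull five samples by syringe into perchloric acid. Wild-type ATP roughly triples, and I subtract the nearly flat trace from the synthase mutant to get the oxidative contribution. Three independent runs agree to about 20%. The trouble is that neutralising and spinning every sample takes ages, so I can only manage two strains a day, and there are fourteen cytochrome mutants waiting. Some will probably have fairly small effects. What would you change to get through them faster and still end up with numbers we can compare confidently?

I'd replace the perchloric acid with a quench that only needs dilution, then read the extracts together in plates. My first choice would be DMSO, which removes both neutralising and spinning.

1. Validate it on one wild-type pulse and one synthase-mutant pulse, sampling into both quenches. Try 20 µL of suspension into 180 µL of DMSO, mix immediately, then dilute at least tenfold in assay buffer. Match the DMSO in your standards, and check that baseline, rise and spike recovery agree between methods, including after freezing.
2. Stagger the nitrogen incubations. Starting sealed vials 15 minutes apart keeps each hold at two hours and should make six to eight suspensions a day realistic.
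3. Keep five samples, but use one for baseline, three for the early rise and one for the peak. Compare initial rates per mg protein if you can sample fast enough, since a slower mutant may reach the same plateau. Keep cell density, pulse volume and buffer temperature fixed so oxygen per cell is constant.
4. Run wild type first and last each day, with four or five mutants in random order. Analyse log rates with day as a block, using independent cultures as replicates.
5. Subtract each strain's own baseline, and keep the synthase mutant as a periodic control. Subtracting its nearly flat trace adds noise, and its background may differ from the others. It might also be flat because it makes little ATP by any route after starvation. Before calling the difference oxidative, give parallel anoxic aliquots of it and wild type a substrate-level ATP source, such as lactate plus fumarate (many Shewanella use glucose poorly). If the mutant responds much less than wild type, its flat oxygen trace can't establish the synthase's share. Include a daily oxygen-free injection to catch air leaks.
6. Screen everything three times, then confirm interesting strains with fresh cultures. If your 20% is a standard deviation, triplicates only reliably reveal large effects. A 20% difference could take around 16 cultures per strain, fewer if daily matching removes much of the scatter.

If DMSO extracts poorly, try two minutes in boiling Tris-EDTA. Failing that, keep the acid, neutralise with a pretitrated mixture by multichannel pipette, and spin a whole deep-well plate at once, which still removes most of the handling.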